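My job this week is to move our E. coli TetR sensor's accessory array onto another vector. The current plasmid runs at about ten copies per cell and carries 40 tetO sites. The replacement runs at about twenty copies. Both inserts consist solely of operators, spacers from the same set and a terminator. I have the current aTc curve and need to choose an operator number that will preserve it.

The usual first move is to match sites per cell, and here that is right. Counting would mislead me if I were taking operators out of intact promoters, because bare sites sequester TetR more strongly. Neither insert contains a promoter, and their spacing is alike, so no allowance for context is needed.

I have 40 × 10 = 400 sites per cell, so I will order 400/20 = 20 operators. I expect roughly the same leak, midpoint and fold induction, and will confirm that over our normal aTc range with each empty vector as a control.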